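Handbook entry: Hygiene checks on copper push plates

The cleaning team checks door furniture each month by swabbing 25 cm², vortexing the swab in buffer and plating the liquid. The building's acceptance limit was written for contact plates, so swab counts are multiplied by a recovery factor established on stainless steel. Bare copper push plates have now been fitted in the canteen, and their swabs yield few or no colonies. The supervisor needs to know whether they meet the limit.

Applying the steel factor is customary, but it could pass a failing surface. Although the methods nearly agree on steel, contact plates can yield 100–1,000 times more colonies on copper, probably because injured cells recover on gel but die during swabbing and vortexing.

1. Judge compliance with contact plates, because the limit assumes them.
2. Sample separate, equal areas of both metals both ways, because field gaps may be smaller than laboratory ones.
3. Calculate mean log10(contact count) − mean log10(swab count) for each metal, since each needs its own factor. Blank swabs give only a lower bound.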